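Anyone studying ribosome partners would assume that a stronger translation block preserves more contacts. Yet my reading says that prolonged, high-dose cycloheximide can lower the proximity signal between a regulatory protein and ribosomes, probably by provoking cells to stop initiating translation. Brief, mild treatment preserves it.

What I take from this is that living cells answer a preparative step, so doing it more thoroughly can spoil the measurement.

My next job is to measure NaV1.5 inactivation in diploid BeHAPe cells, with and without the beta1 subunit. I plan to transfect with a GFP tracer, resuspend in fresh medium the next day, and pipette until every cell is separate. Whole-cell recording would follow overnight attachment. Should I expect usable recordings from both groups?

My thorough pipetting corresponds to the heavy drug dose, and the intact membrane to the contact being preserved. I should expect poor sealing, which I could easily misread as a consequence of missing beta subunits. Restoring them doesn't cure this line's fragility, however, which probably comes from an off-target mutation. Both groups will be affected.

The known trouble is that shear and fresh medium each promote blebs. I'll first keep a confluent culture for an extra week and filter its medium. On the day before recording, I'll lift with Versene, resuspend in that conditioned medium, and pass the cells through 10 µm mesh, barely pipetting. They'll recover in the same medium, and I'll allow each dish about 30 minutes in bath.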